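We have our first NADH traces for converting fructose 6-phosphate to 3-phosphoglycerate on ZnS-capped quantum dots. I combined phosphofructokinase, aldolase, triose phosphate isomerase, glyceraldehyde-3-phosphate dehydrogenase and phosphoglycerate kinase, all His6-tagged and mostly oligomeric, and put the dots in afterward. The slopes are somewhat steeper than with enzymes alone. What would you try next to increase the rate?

Those traces come from clusters that form as oligomers grab several dots, probably locking in neighbors on contact. Combining everything beforehand leaves that arrangement to chance. Instead, introduce the enzymes to the dots individually, in the pathway order you listed, at 10-minute intervals. That should raise flux, whereas the opposite sequence should lower it. In a parallel tube, precede each enzyme with a fifth of the dots, which can help more. Not every lab sees a benefit, so run both beside your current preparation in triplicate, holding concentrations and final incubation constant.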